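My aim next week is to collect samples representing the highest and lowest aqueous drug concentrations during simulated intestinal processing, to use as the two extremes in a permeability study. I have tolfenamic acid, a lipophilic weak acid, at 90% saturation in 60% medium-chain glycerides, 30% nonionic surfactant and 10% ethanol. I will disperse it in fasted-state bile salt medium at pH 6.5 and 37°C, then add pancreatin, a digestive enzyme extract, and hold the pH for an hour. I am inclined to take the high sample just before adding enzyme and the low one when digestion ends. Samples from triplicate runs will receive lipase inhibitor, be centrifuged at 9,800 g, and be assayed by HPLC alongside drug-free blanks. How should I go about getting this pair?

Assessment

Taking the high sample before enzyme and the low one at the end presumes that the drug starts fully dispersed and then precipitates as digestion removes its solvent. That pattern is common for neutral drugs in finely dispersing medium-chain formulations. Tolfenamic acid, however, has a pKa near 4, so at pH 6.5 more than 99% of the drug dissolved in water is ionised. This raises its aqueous solubility and lets it associate with bile salt micelles, so 90% saturation in the formulation need not mean heavy precipitation afterwards.

The starting sample is also uncertain. With 60% glycerides, much of the drug may initially sit in oil droplets. Any that cream during centrifugation carry drug out of the aqueous layer, making the supposed maximum low. Digestion converts that oil into monoglycerides and fatty acids, which join mixed micelles and can bring drug with them. Aqueous concentration could therefore rise. Working against this, ethanol is diluted away and negatively charged fatty acids make the micelles less hospitable to an anion. The balance could give a rise, a fall or an intermediate peak, and two fixed samples cannot establish where the extremes lie.

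Fine droplets may remain suspended at 9,800 g, so the measured concentration will include colloid-bound drug. That is acceptable for a pair defined by total aqueous concentration, although it does not rank free drug. Continued lipolysis and assay interference are adequately covered by the inhibitor and blanks.

The pair should be chosen from measured concentrations, because there is a substantial risk, though no certainty, that the proposed times would miss or reverse the extremes. In each triplicate run, sample during dispersion, just before enzyme, and at about 5, 15, 30 and 60 minutes, then select the reproducibly highest and lowest points, provided their difference exceeds the scatter between runs. Since supersaturated samples can precipitate on standing, re-assay the chosen pair immediately before the permeability experiment.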